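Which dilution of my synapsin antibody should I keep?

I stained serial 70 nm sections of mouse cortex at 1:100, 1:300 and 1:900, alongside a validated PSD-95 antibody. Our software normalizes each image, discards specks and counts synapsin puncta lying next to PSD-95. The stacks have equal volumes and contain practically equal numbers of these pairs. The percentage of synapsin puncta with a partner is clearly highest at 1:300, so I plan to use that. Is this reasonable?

These percentages come from dividing detected synapses by all candidate puncta. Dilution can remove synaptic and nonsynaptic puncta together, leaving a good percentage even when most synapses go undetected. That matters when synapse density, the pair count divided by volume, falls along the series.

Your equal volumes contain equal numbers of pairs, so dilution has cost you no detections. The higher percentage simply means fewer unpaired puncta for the same synapse yield. Go ahead and use 1:300, as you planned.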